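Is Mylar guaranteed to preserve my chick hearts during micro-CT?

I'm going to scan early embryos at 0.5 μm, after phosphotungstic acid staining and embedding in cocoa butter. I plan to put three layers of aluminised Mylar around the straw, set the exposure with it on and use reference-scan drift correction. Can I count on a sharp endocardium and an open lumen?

Best answer: That's the right setup, but expect partial improvement. Wrapping can sharpen the lining, strengthen its signal and lessen membrane collapse, which realignment cannot undo. You'll still see shrinkage and collapsed lumens, possibly from stain osmolarity or other preparation, so capture shape by confocal beforehand.

Scan one spare wrapped then bare, and another bare then wrapped, holding settings constant. Compare sharpness and signal. If second scans always suffer, cumulative damage may be hiding a gain. Keep the wrap unless bare does equally well in both orders.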